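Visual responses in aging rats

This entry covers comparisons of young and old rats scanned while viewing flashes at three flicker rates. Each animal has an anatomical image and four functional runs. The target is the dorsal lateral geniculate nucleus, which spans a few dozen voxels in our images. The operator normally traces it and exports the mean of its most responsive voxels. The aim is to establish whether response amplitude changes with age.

1. Define the nucleus twice, once from a common rat atlas and once by tracing blind to age, and designate the primary analysis in advance. Using one procedure for all animals does not ensure that its bias cancels. In human tinnitus imaging, a collicular increase based on tracings and peak voxels can disappear with a template and fixed voxels. The outline seems most influential and can affect one group more. That evidence is thin and may not extend to rats, so measure the dependence here.

2. Pick the top 10% within each outline by two rules: the t-statistic for each flicker rate, and one F-test of all rates against baseline. Crossing rules with outlines separates their effects. Use the F-based set for rate comparisons and connectivity, since the other rule can pick different tissue each time.

3. Also average the entire mask, or select on two runs and measure on the other two. Choosing and measuring peaks in the same data rewards favorable noise.

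4. Convert each result to percent signal change, 100 × mean condition coefficient / mean baseline signal. Take both terms from identical voxels so that the scaling matches the response.

5. Report young and old means, their difference and its confidence interval for every combination. Retain the same animals and model, and alter one choice at a time so that discrepancies can be traced.

6. Calculate traced minus atlas amplitude for each rat, and compare this between ages. This directly tests the age-by-method interaction, whereas one significant result beside one nonsignificant result does not.

7. Investigate disagreements by comparing mask volume, registration quality and temporal signal-to-noise between ages, and by overlaying selected voxels on the anatomy. Wide tracings might include vessels or neighboring structures, and an atlas might miss displaced peaks. Neither is automatically correct.

8. Conclude that age changes the response only when direction and approximate magnitude agree across outlines, because a small p-value says nothing about this agreement. Label conflicting findings as method-dependent and single-outline findings as provisional.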